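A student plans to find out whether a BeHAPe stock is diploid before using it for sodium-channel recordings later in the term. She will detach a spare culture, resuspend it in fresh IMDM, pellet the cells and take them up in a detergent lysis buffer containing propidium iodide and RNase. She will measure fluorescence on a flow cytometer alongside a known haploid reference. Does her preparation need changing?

She should run the preparation as planned, with fresh medium.

**1. When does the choice of medium matter for this line?**

It matters when living cells are being prepared for patch clamp. Resuspension in fresh medium makes BeHAPe membranes bleb and spoils the cells for recording, whereas conditioned medium keeps them smooth. Those experiments justify spending over a week making it.

**2. Which detail makes that unnecessary here?**

Her buffer contains detergent, which deliberately breaks open the plasma membrane. Propidium iodide then reports the DNA in each nucleus, with RNase removing the RNA that would also stain. A bleb on the cell surface has no bearing on that quantity, and none of these cells will need to form a seal.

**3. How should she obtain her answer?**

She should stain sample and reference identically, exclude debris and doublets, and compare G1 peaks at the same instrument settings. If her stock's G1 peak lies at twice the reference's fluorescence, with no peak at the haploid position, she should call it diploid.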